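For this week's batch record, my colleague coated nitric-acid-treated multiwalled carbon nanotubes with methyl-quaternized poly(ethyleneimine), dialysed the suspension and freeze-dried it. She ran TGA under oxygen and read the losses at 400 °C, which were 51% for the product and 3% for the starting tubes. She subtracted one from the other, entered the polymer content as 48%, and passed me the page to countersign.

I would hold off signing. Her subtraction assumes that coated tubes resist oxygen as well as bare ones, yet indirect evidence suggests they burn alongside this kind of polymer. Her entry could therefore be two to three times the real content, although no fixed divisor will repair it. She should submit the dry product, starting tubes and that exact quaternized polymer for nitrogen elemental analysis, then enter 100 × (N_product − N_start)/(N_polymer − N_start), using nitrogen mass percentages. Until then, the record should give the mass loss and mark the composition as undetermined.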